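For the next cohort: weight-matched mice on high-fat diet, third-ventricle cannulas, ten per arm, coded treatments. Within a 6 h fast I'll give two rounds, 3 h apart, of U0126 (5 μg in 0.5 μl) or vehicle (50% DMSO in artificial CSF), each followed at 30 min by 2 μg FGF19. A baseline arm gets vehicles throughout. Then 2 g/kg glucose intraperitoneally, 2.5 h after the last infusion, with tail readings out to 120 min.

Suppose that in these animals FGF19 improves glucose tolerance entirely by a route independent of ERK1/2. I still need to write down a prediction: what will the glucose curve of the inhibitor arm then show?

Your supposition removes the intended route by which U0126 could block FGF19, so what matters is whether the infusion does anything else to glucose. U0126 was characterised on purified kinases and cultured cells, where its use relies on a dissolved drug, a known micromolar concentration and little else contributing to the readout. A living hypothalamus meets those conditions only partly.

Your infusate is roughly 26 mM, so the concentration near the cannula will briefly exceed the selective range, and basal ERK signalling also has roles in hypothalamic neurons. The drug could therefore shift glucose tolerance by itself. To mimic a block, though, it would have to worsen tolerance by about as much as FGF19 improves it. The dose is small and local, it dilutes and clears, and the challenge comes three hours after the last inhibitor infusion. A modest shift is possible, but nothing here points to one that large. The DMSO and handling are shared across arms, so they should not separate the curves.

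Solubility is the other assumption, since this hydrophobic compound could precipitate in half-aqueous vehicle or on meeting CSF. Check that the solution is clear. Poor delivery would weaken MEK inhibition, but it would leave your predicted curve unchanged. It does mean that interpreting a preserved response needs evidence that hypothalamic phospho-ERK was suppressed.

I would write down that the U0126 plus FGF19 arm will show improved tolerance, approximately overlapping the vehicle plus FGF19 arm. Both should have a smaller excursion, an earlier return towards fasting glucose and a lower area under the curve than the all-vehicle arm. If you instead saw the benefit shrink, you would need a U0126-only arm before attributing that to a specific block of FGF19.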